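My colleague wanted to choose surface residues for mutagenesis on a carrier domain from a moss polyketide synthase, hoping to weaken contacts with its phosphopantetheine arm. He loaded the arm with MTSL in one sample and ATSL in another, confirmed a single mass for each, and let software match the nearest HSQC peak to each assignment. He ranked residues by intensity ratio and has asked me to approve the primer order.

Dividing by ATSL intensities is routine, but it assumes that both labels leave the arm behaving alike. ATSL can restrict it into two long-lived states of equal mass, splitting the contact residues' peaks. Picking one component roughly doubles their ratios and could bury his best candidates. This may not affect every protein, so he should look for extra peaks against holo.

Before ordering, he should finish the paramagnetic measurements and reduce that MTSL sample with fivefold ascorbate for two hours at 25 °C. After checking the pH and confirming single, fully recovered peaks, he can rerank against that spectrum.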